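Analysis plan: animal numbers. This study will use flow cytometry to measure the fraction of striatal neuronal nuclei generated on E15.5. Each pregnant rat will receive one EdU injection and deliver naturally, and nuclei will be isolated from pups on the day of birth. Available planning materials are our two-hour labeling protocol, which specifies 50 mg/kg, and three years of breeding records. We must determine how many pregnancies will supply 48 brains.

We will reduce the dose to 25 mg/kg before fixing the number of dams. A dose tolerated for two hours can cause fetal loss by term, so breeding records may overstate yield at 50 mg/kg. Between 10 and 25 mg/kg, litters stay close to normal and neurons remain readily detectable. Projected yield per dam will equal the recorded mean multiplied by a retained fraction, provisionally one. Because supporting evidence is limited, the first cohort will verify live births and separation of labeled nuclei on the cytometer. Low births with good separation will trigger a reduction toward 10 mg/kg.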